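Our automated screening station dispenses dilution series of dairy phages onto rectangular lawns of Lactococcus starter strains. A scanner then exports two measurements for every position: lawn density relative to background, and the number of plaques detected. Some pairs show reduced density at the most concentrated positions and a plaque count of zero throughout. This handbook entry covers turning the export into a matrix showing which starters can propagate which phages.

Reduced density with zero plaques arises either when concentrated lysate harms cells unproductively or when phage multiplies without spreading visibly before the lawn matures. The scanner cannot distinguish these, so a zero count must not automatically become "non-host".

1. Inspect the images, because overlooked plaques would settle the question. Flag the remaining thinned pairs as unresolved.
2. Give each flagged starter about 0.1 phage per cell during exponential growth in broth, and measure the initial titre. Sparse input lets new phage stand out.
3. Set up medium plus phage, propagation strain plus phage, and starter alone, to check for drift, infectivity and resident phages respectively.
4. Incubate for 24 hours under conditions suiting the starter, usually 30 °C. Titrate cell-free samples on the propagation strain, which makes progeny countable.
5. Compute log10(final titre / initial titre) in two or more independent, duplicated experiments. To exclude noise, accept only consistent gains above titration error and drift, and retest doubtful ones.
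6. Enter gains as broth-confirmed hosts and the others as having no detected amplification under these conditions, so users can see the evidence.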